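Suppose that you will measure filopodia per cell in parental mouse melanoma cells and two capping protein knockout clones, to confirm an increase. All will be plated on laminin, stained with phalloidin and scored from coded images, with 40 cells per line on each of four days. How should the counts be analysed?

Model answer: Scoring bias is a natural concern, but the images are coded. The design does rely on a single surface, and no analysis can recover a response that the chosen conditions suppress. That happens with knockout fibroblasts on fibronectin, which gain stress fibers and adhesions but no extra filopodia, probably because their membranes are too tense. It requires, however, a pairing of cell and coating that holds filopodia back. These are melanoma cells on laminin, where the knockout is known to produce them abundantly.

The ordinary analysis therefore applies, with no further coatings. Average the cells for each line on each day, and treat the four days as the replicates. Compare each clone with the parental line, paired by day, and report the differences on laminin with confidence intervals.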